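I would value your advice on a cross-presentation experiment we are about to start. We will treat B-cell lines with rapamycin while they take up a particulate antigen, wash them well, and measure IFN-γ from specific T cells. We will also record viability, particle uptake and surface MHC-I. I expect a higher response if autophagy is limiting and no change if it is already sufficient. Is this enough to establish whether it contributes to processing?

Your predictions omit a decrease, which is the outcome to prepare for. Rapamycin can induce autophagy yet lower IFN-γ after washout, even with already processed peptide, while all your checks appear normal. This rests on little evidence, so pilot it.

Add minimal peptide at each dose and with vehicle, matching particle and peptide responses below their plateaus. In each experiment, subtract the peptide's log drug-to-vehicle ratio from the particles', then test that difference across experiments. Provided suppression scales both equally, only a difference left unexplained by uptake speaks to processing.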